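Anyone tracking a silk and tissue-matrix gel by fluorescence might assume that a weak rise means little crosslinking. But the matrix itself fluoresces, and it fades after peroxidase and peroxide are added, possibly through oxidation. Its decline cancels some of the real increase.

Spore researchers can err the other way. They gauge dipicolinic acid from the ultraviolet absorbance of boiled extracts, yet unidentified substances can keep the reading high in mutants that have almost none. In each field, the behaviour of the background becomes a claim about the target.

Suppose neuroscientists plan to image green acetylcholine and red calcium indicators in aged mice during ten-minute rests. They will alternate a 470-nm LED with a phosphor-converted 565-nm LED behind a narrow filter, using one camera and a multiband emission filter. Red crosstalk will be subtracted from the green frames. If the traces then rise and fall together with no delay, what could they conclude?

Their calcium channel is also open to another substance, whose behaviour would be read as calcium's. Like the matrix or the unknown absorber, the green sensor could contribute unnoticed, bringing both its own responses and fluctuations caused by blood flow. The correlation would then partly compare that sensor with itself. Acetylcholine and calcium do covary, but this result could overstate how closely.

The weak point is the 565-nm LED, whose secondary emission near 425 nm can leak through its filter and excite the green sensor. Unlike the gel's background, this one can be switched off optically. The team should place a 450-nm longpass in that excitation path and view a green-only specimen with and without it. If the signal drops beyond ordinary transmission loss, affected recordings need repeating with the longpass before any unmixing or correlation.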